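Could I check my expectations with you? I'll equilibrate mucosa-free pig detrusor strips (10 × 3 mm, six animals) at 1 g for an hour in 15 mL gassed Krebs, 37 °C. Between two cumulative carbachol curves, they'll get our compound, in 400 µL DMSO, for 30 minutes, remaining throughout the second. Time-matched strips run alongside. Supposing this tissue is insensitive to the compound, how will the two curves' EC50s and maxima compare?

I wouldn't count on the curves matching, even with an inactive compound. I'd expect the second maximum to be lower, possibly with a somewhat higher EC50, though I can't give you the size of either change without a vehicle run.

Ordinarily, well-washed detrusor gives two fairly similar carbachol curves, with a little drift. What gives me pause is the solvent. Let's see, 400 µL in 15.4 mL is 2.6% DMSO, or roughly 0.37 M. That's about 26 times the usual 0.1% target, and more solute than everything in the Krebs combined. DMSO crosses membranes quickly, so the osmotic shrinkage should be temporary, but at percent levels it also tends to relax smooth muscle and blunt agonist responses. It's there for 30 minutes and then the entire second curve, so the strips get no chance to recover.

Would the design cancel that out? The first curve has no DMSO, so pairing won't. The time-matched strips account for fatigue and desensitization, but they only cover the solvent if they also get 400 µL. Otherwise, a depressed maximum could make your inactive compound look like a noncompetitive inhibitor.

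I'd make a stronger stock so you can add about 15 µL, and give the time controls the same volume. If solubility rules that out, give strips from each pig 400 µL of DMSO alone. An inactive compound should then produce the same changes in log EC50 and maximum as the vehicle does.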